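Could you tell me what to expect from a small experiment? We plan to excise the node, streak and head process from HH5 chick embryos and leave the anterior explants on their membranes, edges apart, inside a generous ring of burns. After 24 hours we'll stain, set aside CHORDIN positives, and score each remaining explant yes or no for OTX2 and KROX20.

Your cut leaves growing tissue free to move, which misleads whenever final position is taken for original position. With an open slot and loose confinement, the neural plate halves often collide and fold backwards, carrying OTX2 behind KROX20. Some of yours will probably do so.

To spoil a result, though, that movement has to change what is scored, and you are recording only presence. A displaced or fragmented OTX2 domain still counts as a yes. Loose confinement can serve for that question.

Go ahead as written. Expect OTX2 in essentially all explants and KROX20 in roughly two-thirds, treating those proportions as approximate because the evidence is limited.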